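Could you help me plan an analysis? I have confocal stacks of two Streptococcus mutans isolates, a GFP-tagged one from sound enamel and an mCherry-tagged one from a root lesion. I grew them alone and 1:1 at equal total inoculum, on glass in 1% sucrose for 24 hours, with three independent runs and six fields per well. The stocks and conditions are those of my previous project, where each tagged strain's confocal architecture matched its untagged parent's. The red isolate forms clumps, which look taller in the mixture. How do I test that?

You can analyze the stacks you have. Red clumps would concern me with untested strains, since a reporter construct can make a particular isolate aggregate without any warning from growth or biomass. I would then ask for both isolates in both colors. But your exact strains have already matched their parents by imaging under these conditions, so you need no further constructs.

First, segment each channel with a consistent thresholding rule. Extract height, aggregate size and volume per area for each isolate, plus overlap in the mixed wells.

Next, look at side views. Measure red clumps from their own bases as well as from the glass, because a clump resting on green cells can reach higher without being thicker.

Finally, average the six fields within each well and calculate the mixed-minus-alone difference for each isolate in each run. Plot the three differences with their mean and confidence interval. If the red clumps are reliably thicker in the mixture, interpret that as the isolate's response to coculture.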